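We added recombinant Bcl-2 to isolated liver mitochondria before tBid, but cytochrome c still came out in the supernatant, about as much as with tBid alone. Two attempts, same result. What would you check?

My best bet is that the Bcl-2 is inactive or isn't reaching the membrane. Most recombinant Bcl-2 lacks its C-terminal anchor and protects weakly, while full-length protein aggregates readily. I'd check these in order:

1. There may be too little functional Bcl-2. Spin out aggregates, remeasure the concentration, and try 0.1 to 2 µM with a 15 minute preincubation. Blot washed mitochondria for it, including a tube without mitochondria to reveal precipitation.
2. The tBid may be saturating. Titrate from about 0.1 to 20 nM and use the lowest dose giving 50 to 80% release in 30 minutes at 30 °C. Liver mitochondria depend mainly on Bak, which Bcl-2 restrains poorly, so excess tBid easily wins.
3. The release may be independent of tBid. Run mitochondria alone, Bcl-2 alone and each storage buffer, since detergent carryover can cause leakage. If untreated mitochondria leak, prepare them more gently, include EGTA and use them within a few hours.

The quickest test is to repeat the tBid titration with no protector, with Bcl-2, and with 1 µM Bcl-xL, blotting both pellets and supernatants. Use full-length Bcl-xL, since the anchorless form is much weaker on membranes and may fail as a positive control. Protection by Bcl-2 at low tBid means the dose was the problem. If only Bcl-xL protects, test your Bcl-2 for BH3 peptide binding and replace it if it fails. If it binds well, move to full-length Bcl-2, or use Bcl-xL if your question allows.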